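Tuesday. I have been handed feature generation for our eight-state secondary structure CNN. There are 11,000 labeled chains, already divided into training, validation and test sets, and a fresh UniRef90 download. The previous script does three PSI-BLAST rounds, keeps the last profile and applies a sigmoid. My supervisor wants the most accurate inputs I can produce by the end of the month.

Simply rerunning that script could leave me a point or two short. By round 3, distant homologs are probably washing out the query's local structural signal, so I most need to preserve round 1. I'll run two rounds and export both ASCII profiles, remembering `-save_each_pssm` and `-save_pssm_after_last_round`. Each residue gets 40 raw log-odds values plus its one-hot code. Skipping the sigmoid may help slightly. Other groups' results conflict, so I'll check against the old features on validation data, repeating seeds and bootstrapping over chains.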